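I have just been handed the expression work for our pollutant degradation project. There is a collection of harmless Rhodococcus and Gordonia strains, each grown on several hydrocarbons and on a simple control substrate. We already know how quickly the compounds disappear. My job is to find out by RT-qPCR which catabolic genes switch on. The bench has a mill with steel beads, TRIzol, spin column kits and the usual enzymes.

If I rush this through the mill, I could end up reporting RNA damage as gene regulation. Waxy cells look as though they need force, but steel beads mostly give broken RNA or nothing, and beating harder will not rescue it.

What I need is plenty of lysozyme. I'll suspend roughly 10 mg of well-drained cells in 100 µL at 40 mg/mL and leave them at 37 °C for an hour, with no detergent. Then I'll add the kit's lysis buffer and use the silica columns, which should work nearly every time. The TRIzol stays on the shelf, since it performs badly after this digestion.

I'll also need DNase, controls without reverse transcriptase and a gel to inspect the ribosomal bands.

Support for this recipe is narrow, so I'll pilot our kit on each substrate class. If about nine in ten preparations pass, one spare culture per triplicate will do; nearer eight in ten, I'll grow two. Before trusting subtle responses, I'll compare with cells stabilized at harvest.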